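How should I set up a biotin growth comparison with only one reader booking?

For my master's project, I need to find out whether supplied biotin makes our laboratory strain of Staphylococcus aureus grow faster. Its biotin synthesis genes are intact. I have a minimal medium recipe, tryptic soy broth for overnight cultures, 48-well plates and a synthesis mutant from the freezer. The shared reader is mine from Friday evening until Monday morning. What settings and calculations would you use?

Most people would compare cultures with and without biotin at 37°C, where this organism grows best. That can give matching curves, because making a costly vitamin does not necessarily limit growth rate. Whether the supplement helps depends on temperature.

1. Spend your one booking at 30°C. This choice matters most. Biotin may cut the doubling time by about a third there, while doing nothing detectable at 37°C. The evidence is narrow and other labs report mixed results, so confirm it in your strain and medium. When you get more time, test below, at and above the optimum.

2. Treat medium that might contain trace biotin with streptavidin, since a few nanomolar fully supports growth.

3. Wash the overnight culture once and dilute it to OD600 0.0001 to limit carryover. Starvation passages should not be needed. A larger inoculum finishes sooner but brings more biotin, so test it before relying on it.

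4. Prepare replicate wells with no biotin and with 4 nM biotin, plus blanks. Use 500 µL per well, shake, and read every 15 minutes. The plate format and inoculum are workable choices that are not known to be essential.

5. Put the mutant in both media. It should grow only with biotin.

6. Size the run for the slower culture, using time = lag + doubling time × log2(target OD/starting OD). Expect doubling times of hours and allow about 40 hours, extending into your spare time if needed.

7. Subtract the blank, fit ln(OD) against time over each curve's exponential phase, and calculate doubling time as ln2/slope. State the temperature and medium alongside each value.

If the mutant behaves properly but the wild type shows no difference, try another temperature before starving the inoculum further or deciding that biotin does not help.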